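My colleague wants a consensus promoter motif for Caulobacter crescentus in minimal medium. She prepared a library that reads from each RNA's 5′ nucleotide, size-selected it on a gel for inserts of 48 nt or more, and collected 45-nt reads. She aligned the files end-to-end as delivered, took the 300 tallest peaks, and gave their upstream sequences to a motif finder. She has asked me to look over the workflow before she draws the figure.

The motif depends on which peaks made the list, and that list may be biased. Her workflow assumes that the gel removed every insert shorter than a read. In fact, something like half of such reads can extend into the 3′ adapter. Most then fail alignment, pushing promoters with short products down the ranking.

She should plot where adapter begins in the raw reads. Unless it is scarce and nearly all reads already align, she should clip it, preserve the 5′ ends and realign. Remaining reads can be shortened from the 3′ side, base by base, until they match exactly, with a floor near 15 nt that she tests on shuffled reads. The gain should roughly equal the number of adapter-bearing reads long enough to place.

Next, she should rank peaks separately for full-length reads, short inserts with confirmed adapter, and other rescues, then repeat the motif search on each list. The classes may pick out different promoters. Short inserts might be abortive transcripts, but that is unproven, so the figure should label them by length only.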